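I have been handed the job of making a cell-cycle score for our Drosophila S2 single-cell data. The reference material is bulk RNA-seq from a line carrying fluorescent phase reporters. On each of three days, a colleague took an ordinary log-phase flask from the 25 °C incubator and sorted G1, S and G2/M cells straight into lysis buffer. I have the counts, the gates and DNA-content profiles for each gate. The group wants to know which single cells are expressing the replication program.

The main thing is to compare the S fraction directly with the other two fractions, taking the sorted labels as they stand.

Is there any reason to distrust those labels? There would be if they were hours after a synchronizing shock. In Dictyostelium released from cold, the sharp first division poorly reflects the normal M/S program, possibly because of the shock, and transcripts peak ahead of visible division. For that material I would compare the approach to the second division, around 5–7 hours, with the growth phase around 3 hours.

These cells, however, came from ordinary growing flasks and were classified moments before lysis. Nothing was arrested or released, and nobody assigned phases from a jump in cell number. I have no first cycle to discard and no reason to request a time course. The usual analysis applies.

1. I will check that the DNA-content profiles agree with the gates, with S falling between G1 and G2/M.
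2. I will remove weakly detected genes, normalize for library size, and inspect the samples for swaps or failed libraries.
3. I will fit a count model with terms for sorting day and fraction, then test S against G1 and S against G2/M.
4. I will retain genes that are higher in S in both comparisons at an adjusted P value below 0.05. I will list separately those shared by G1 and S, since replication genes often switch on in late G1.
5. I will look for familiar replication genes in these lists as a basic check.
6. I will calculate each single cell's mean log expression of the retained genes and subtract the mean of an expression-matched control set.

I will report this as a score for S-phase expression. If the group later needs the fraction actually synthesizing DNA, a short EdU pulse will measure it.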